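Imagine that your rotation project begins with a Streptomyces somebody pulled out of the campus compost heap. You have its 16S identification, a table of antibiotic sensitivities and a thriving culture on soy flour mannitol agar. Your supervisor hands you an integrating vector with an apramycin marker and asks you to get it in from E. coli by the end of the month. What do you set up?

The plate on which two bacteria meet can determine whether you recover any exconjugants whatever. Your compost strain might flourish on soy flour mannitol and give you nothing there, while the same mixture gives plenty on casein starch. Stay with one agar, and you could spend the month adjusting heat shocks and ratios, comparing zero with zero.

So pour both for your very first mating. A liter of casein starch agar takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. Supplement both media with 10 mM MgCl₂. We don't know why agar matters, and the evidence is narrow, so split each mixture between them and count.

Next, use two donors. You were taught ET12567/pUZ8002 because some recipients destroy methylated DNA. Yours may not, and then S17-1, which methylates, could do better by an order of magnitude.

Last, give the plates at least ten days. See something creamy and bald? Magnesium can make real exconjugants look that way. Move it to selective agar without the added salt, then test it by PCR.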